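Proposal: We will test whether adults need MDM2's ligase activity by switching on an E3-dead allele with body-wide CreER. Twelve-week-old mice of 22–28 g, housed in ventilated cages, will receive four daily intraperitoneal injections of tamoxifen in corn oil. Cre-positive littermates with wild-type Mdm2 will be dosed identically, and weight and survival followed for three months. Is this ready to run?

Review: Most readers will ask about toxicity from Cre or tamoxifen alone, but the dosed Cre-positive littermates would reveal that.

My concern is that the procedure disturbs the animal at the very time that it heightens the animal's response to disturbance. An insult that normal tissue shrugs off can then do serious harm. Because the harm needs both the procedure and the genotype, matched controls stay well and the gene takes all the blame.

Here the allele lets p53 accumulate, primed for activation, while oil in the abdomen probably stresses the gut. Mutants dosed this way can develop diarrhea, intestinal damage and weight loss reaching humane endpoints. You would report that adults cannot live without the ligase activity. Yet the same doses given under the skin can be tolerated for months, with comparable recombination. That knowledge rests on few animals, so it needs confirming in your colony.

Please change to subcutaneous injection, and make sure that your animal protocol covers it. Give 3 mg on day 1 and 2 mg on days 2–4, which at 20 mg/mL means 150 µL and then 100 µL daily. Rotate sites over the back and check for leakage. Begin with a few mutants and littermates, weighed daily, and examine tissues 5 and 10 days after the first dose. Before committing the full cohort, confirm switching by allele-specific PCR and p53 accumulation, so that survival cannot be put down to poor induction.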